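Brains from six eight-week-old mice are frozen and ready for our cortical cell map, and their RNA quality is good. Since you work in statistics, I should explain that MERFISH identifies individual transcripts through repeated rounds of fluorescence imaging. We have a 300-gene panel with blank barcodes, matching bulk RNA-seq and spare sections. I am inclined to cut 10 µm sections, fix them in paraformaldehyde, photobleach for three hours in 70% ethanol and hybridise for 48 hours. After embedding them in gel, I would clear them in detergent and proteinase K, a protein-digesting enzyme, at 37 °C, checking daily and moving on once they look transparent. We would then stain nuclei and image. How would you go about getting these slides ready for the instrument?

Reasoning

A 10 µm brain section is almost see-through to begin with, so transparency could arrive while some protein and lipid remain. That residue might glow or bind probes, and we should ask whether repeated imaging would turn it into false transcripts. A call requires a particular pattern of bright and dark rounds at one spot, whereas residue tends to be bright throughout or to fluctuate without matching a barcode. Thin, freshly fixed brain also digests readily, so even the first daily check allows ample time. The blank barcodes will show how often accidental matches occur.

Photobleaching will likewise leave some fluorescence behind. The stubborn source in brain is lipofuscin, a pigment that collects in cell bodies and could therefore obscure some cell types more than others. However, it builds up with age, and at eight weeks we have very little to remove. Three hours in ethanol should cost little RNA, since the tissue is already fixed and RNA is insoluble in it.

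Could clearing wash away the transcripts themselves? Once the protein is digested, we depend on the anchoring to the gel that is part of normal embedding. Some molecules will escape, but 37 °C is mild, and stopping at transparency limits the exposure. A modest loss spread across genes lowers counts without much changing cell identities drawn from a 300-gene panel. Incomplete hybridisation is similarly forgiving, because each transcript is targeted by many probes, and 48 hours is generous for such a thin section. Any large distortion between genes would show against the bulk RNA-seq, with spare sections available for a repeat.

None of these imperfections looks likely to grow into an error in the cortical map, and we can be fairly confident of that with young tissue and good RNA. We should prepare the slides just as you describe, clearing at 37 °C until transparent, then staining nuclei and imaging.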